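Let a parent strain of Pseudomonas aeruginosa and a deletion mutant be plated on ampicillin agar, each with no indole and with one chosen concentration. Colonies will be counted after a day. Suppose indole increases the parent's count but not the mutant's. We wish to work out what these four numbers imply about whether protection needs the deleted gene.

At indole concentration c, a dilution-corrected count on ampicillin is approximately N × g(c) × s(c). Here N is the number of cells plated, g is the fraction forming colonies without antibiotic, and s is relative survival with it. An antibiotic-free plate measures N × g(c), so dividing the two counts isolates s(c).

Protection means s(c) exceeds s(0). A strict requirement means the mutant satisfies that inequality at no concentration. The proposed counts sample just one, and failure there does not imply failure elsewhere. Indeed, P. aeruginosa oprM, mexB and ampC mutants on ampicillin agar each lack protection at one concentration and show it at another.

Nor can we choose a direction beforehand, since the efflux mutants need less indole than the parent and some other sensitive mutants need more.

Therefore, set ampicillin so that both strains have similarly small, measurable values of s(0). Measure s at 0, 0.25, 1 and 2 mM, plus the original concentration. Reject a strict requirement if any mutant value reproducibly exceeds its s(0).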